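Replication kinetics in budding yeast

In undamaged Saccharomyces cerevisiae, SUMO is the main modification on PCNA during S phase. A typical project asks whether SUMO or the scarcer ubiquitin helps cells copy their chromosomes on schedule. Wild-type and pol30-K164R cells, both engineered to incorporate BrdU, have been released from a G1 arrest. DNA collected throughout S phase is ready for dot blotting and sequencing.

The customary approach attributes any difference between these strains to lost modification, but the substitution may also impair PCNA itself. Fission yeast illustrates the danger. There, K164R slows bulk replication although deleting the ubiquitin ligase Rad18 hardly does, and it lowers DNA-bound Polε although deleting Rad18 or the SUMO ligase Pli1 does not detectably do so. Ubiquitylation loss, seen in rad18Δ, is milder: late regions are delayed, less PCNA is loaded and single-stranded gaps increase. Findings differ among laboratories and may not transfer between species, so establish each assignment afresh.

1. Above all, add ligase controls. Use rad18Δ and rad18Δ pol30-K164R, with corresponding strains lacking Siz1, the budding yeast SUMO ligase for this lysine.
2. Measure the onset of S phase separately from its rate.
3. Assign a phenotype to a modification only if the ligase deletion shares it with K164R and their double is no more severe. Treat defects unique to K164R as allele effects, remembering that single deletions cannot rule out redundant or other modifications. Continue mainly with the deletions.
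4. For each sample, calculate G = dot-blot signal / signal at completed replication.
5. Sequence immunoprecipitated BrdU DNA. In windows of about 300 bp, calculate E = depth-normalised counts / unreplicated input.
6. Calculate the local replicated fraction as E × G / E(full), where E(full) is the window's fully replicated value.
7. Fit that fraction against G with a cumulative normal curve. Compare genotypes at G = 0.25, 0.5 and 0.75, asking whether late regions lag while early origins do not.
8. Assess origin usage in hydroxyurea-treated cultures.
9. Assay chromatin-bound PCNA in late S phase, and detect gaps with S1 nuclease or labelled filling. Prepare denaturing extracts to preserve ubiquitylation for blotting.

A match to the fission yeast pattern would be consistent with ubiquitin retaining PCNA while Polδ completes Okazaki fragments, but would not prove that model.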